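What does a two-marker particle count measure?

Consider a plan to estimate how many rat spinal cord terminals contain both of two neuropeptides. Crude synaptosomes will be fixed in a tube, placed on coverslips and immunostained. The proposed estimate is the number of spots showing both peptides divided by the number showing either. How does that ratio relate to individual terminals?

A spot can show both peptides because one terminal contains both, because two terminals landed together by chance, or because they were already stuck together. The simple ratio credits all three to the first cause.

Chance neighbors become rarer at lower plating density, so a dilution series detects them. Aggregates survive dilution and escape that test.

Some aggregates come from fixation. Even brief, chilled, quenched paraformaldehyde (PFA) clumps crude mouse synaptosomes, while ethylene glycol bis(succinimidyl succinate), or EGS, adds nothing visible, although the images are unscored. Others form without fixative and accumulate with pelleting and time. These occur in an unfixed control as well, so comparison with it cannot exclude them.

We therefore need labels that single particles should not share. Dye two aliquots separately and mix them before processing, in proportions p and 1 − p. A random pair contains both colors with probability 2p(1 − p), which is one half for an equal mixture. A two-color fraction m then implies about 2m aggregates, assuming random pairs formed after mixing. Earlier aggregates can still go unseen.

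The procedure follows from this reasoning.

1. Mix the dyed aliquots, and minimize spins and delays throughout.
2. Resuspend in ice-cold PBS and pass once through a 27-gauge needle.
3. Fix in 2–2.5 mM EGS in PBS for 10 minutes, excluding Tris, which consumes EGS.
4. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
5. Make glass positively charged with 1% (v/v) 3-aminopropyltriethoxysilane for 20 minutes at 60°C. Rinse, dry, and apply the negatively charged particles for one hour.
6. Wash, stain and measure m.

Does this guarantee single terminals? It does not. The remaining aggregation rate is unknown, rat cord may behave differently, and attachment rests on informal experience. Check fields before and after washing, and compare unfixed, PFA and EGS samples at equal density in brightfield. Adopt EGS if only PFA adds clumps, and if two-color particles persist, cut handling and remeasure before interpreting the ratio.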